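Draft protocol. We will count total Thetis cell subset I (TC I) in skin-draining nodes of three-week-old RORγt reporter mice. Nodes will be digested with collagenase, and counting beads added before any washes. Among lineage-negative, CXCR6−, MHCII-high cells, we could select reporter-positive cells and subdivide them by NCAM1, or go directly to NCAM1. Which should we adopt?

Comments. Washing losses are the usual concern with tiny nodes, but adding beads beforehand largely covers them. More consequential is that the first option makes one signal compulsory before anything else identifies the cell.

A requirement suited to typical members of a group removes its atypical members unexamined. In genome sequencing, a default read-depth filter can reject a real large deletion, so that a patient with two damaged gene copies looks like a carrier.

TC I are similarly exposed, having the least RORγt of any Thetis subset. In two-week mesenteric nodes, a reporter gate misses 40–50% of them, and fate mapping leaves most of those unlabelled. I suspect your count would also run low, although your age and site need checking. Adopt the second option provisionally.

1. Gate live CD45+, lineage-negative, CXCR6−, MHCII-high cells regardless of RORγt.
2. Set NCAM1 with a fluorescence-minus-one control.
3. Check the reporter-negative NCAM1+ cells for AIRE, or preferably sort and sequence them.
4. If they prove to be TC I, count the whole NCAM1+ gate.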